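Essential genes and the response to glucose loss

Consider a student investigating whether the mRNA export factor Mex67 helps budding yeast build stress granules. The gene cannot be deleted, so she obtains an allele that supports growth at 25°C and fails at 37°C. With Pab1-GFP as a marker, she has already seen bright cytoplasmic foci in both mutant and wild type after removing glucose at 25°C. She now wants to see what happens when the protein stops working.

It is tempting to heat the cells for an hour to be certain of inactivation. However, an hour at 37°C can leave even normal yeast poorly able to form these granules. The aim is to disable the protein while preserving the wild-type response.

The student should divide each mid-log culture, keep one portion at 25°C, and resuspend the other in prewarmed 37°C medium for about 10 minutes. Each portion then spends 10 minutes with or without glucose at its own temperature before imaging. Induction is the percentage of starved cells bearing foci less the percentage of fed cells bearing them. A role for Mex67 is supported when the shift lowers induction substantially further in the mutant.

These times rest on limited work in rich medium, so she should first check wild-type induction across holds from zero to 60 minutes. Poor induction calls for gentler heating. Prolonged starvation is no remedy, because granules may begin resolving within half an hour.

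Some alleles need longer, and an hour at a semi-permissive 33°C is then an alternative. Normal granules are informative only once loss of function is confirmed.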